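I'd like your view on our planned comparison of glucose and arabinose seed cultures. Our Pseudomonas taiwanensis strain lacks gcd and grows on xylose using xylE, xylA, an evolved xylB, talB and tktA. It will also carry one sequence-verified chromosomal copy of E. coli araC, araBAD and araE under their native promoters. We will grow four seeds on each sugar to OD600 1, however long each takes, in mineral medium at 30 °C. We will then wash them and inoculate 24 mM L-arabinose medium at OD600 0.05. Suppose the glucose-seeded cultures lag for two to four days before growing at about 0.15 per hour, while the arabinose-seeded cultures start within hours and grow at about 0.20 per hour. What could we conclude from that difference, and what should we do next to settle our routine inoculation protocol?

My first thought is induction: arabinose seeds arrive with AraE and AraBAD already made, whereas glucose seeds must import arabinose to induce their own transporter. E. coli promoters might make that start slow in Pseudomonas.

But the seeds grow for however long each takes, and the arabinose seeds must also meet arabinose for the first time. If the construct works poorly until a mutation arises, they could spend days selecting mutants and then look merely preinduced. Verifying the original sequence doesn't exclude that, and the evolved xylB offers no assurance because AraBAD bypasses it.

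Could rare mutants explain the timing? Three days at 0.15 per hour gives exp(0.15 × 72), or about 50,000-fold growth, so a tiny minority growing from the outset would look like a long lag. Four agreeing replicates wouldn't rule this out if such mutants arise readily. The different growth rates also make me wary, since identical cells should approach the same rate once induced.

Washing removes glucose carryover, and harvesting at the same density makes a growth-phase effect lasting days unlikely. Without gcd, periplasmic sugar oxidation and acidification are poor explanations too.

So I could conclude only that seed history matters. Induction and selection both fit, but only selection should survive extended growth without arabinose.

I would streak all four arabinose seeds on glucose, grow a few colonies from each through two glucose passages, and repeat your transfer beside the unexposed parent. I expect, with moderate confidence, that they will still start quickly. If so, sequence and bank a fast clone as a new strain and use glucose seeds from that stock routinely. Only if the long lag returns would I adopt arabinose seeding as an induction step.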